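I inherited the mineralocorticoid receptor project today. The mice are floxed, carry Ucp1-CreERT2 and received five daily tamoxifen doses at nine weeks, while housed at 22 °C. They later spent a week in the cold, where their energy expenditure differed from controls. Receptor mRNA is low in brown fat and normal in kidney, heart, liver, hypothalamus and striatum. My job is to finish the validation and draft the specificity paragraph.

My first impulse is to add organs, but that would only test more of my own guesses. This driver can recombine in a small fraction of choroid plexus cells, and neither brain sample addresses that site. Whole-brain RNA would not help. Losing cells that supply a fraction f of a transcript shifts Ct by −log2(1 − f), which is about 0.03 cycles at 2%. I need to see where Cre acts before I dissect.

1. I will cross our exact inducible line to Rosa26-tdTomato, since constitutive Ucp1-Cre may have a different pattern.
2. I will give the same five doses at nine weeks and reproduce the housing temperatures. Cre-negative mice will show background fluorescence, and uninduced carriers will show leakiness.
3. I will look across the organs with a fluorescence stereomicroscope and then identify labeled cells in sections. The brain sections must include the ventricles with the plexus still in place.
4. I will collect every positive site separately from our knockouts and test for the recombined receptor allele, because the reporter may recombine more readily than our locus.
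5. I will measure receptor mRNA in white fat after the cold week. It may be unchanged despite browning if tamoxifen had cleared before Ucp1 switched on.
6. I will ask whether any extra deletion could explain the phenotype. This receptor is expressed in the choroid plexus, so loss there would call for an independent driver or local deletion in brown fat.

The plexus evidence is slight and qualitative, and the line is still highly selective. Until I have checked, my draft will say: "Receptor mRNA was reduced in brown fat but not detectably in kidney, heart, liver, hypothalamus or striatum. This line has been reported to recombine a reporter in a small fraction of choroid plexus cells, which we have not yet examined."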